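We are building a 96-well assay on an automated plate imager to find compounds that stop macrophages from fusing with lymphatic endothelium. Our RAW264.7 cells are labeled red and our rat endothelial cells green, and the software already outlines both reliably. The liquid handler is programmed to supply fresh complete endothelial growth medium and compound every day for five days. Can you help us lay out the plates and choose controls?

Reprogram the feeding first. An inhibitor screen needs plenty of fusion to inhibit, and serum-rich medium can shrink the signal more than tenfold. Complete endothelial medium is untested here, but probably suppresses it too. You can check that in a pilot column.

Start with about 1,700 macrophages and 4,250 endothelial cells per gelatin-coated well in DMEM with 5% FBS, adjusting until they touch. After one night, have the robot perform three gentle washes with DPBS free of calcium and magnesium. Dispense compounds in serum-free, low-glucose DMEM plus 1% BSA (low-endotoxin and fatty-acid-free), without growth supplements, and image five days later. There is no established feeding schedule. If wells acidify, exchange the same fraction across all serum-free wells, maintaining compound concentrations.

Every plate needs vehicle wells, 10% FBS wells as the low control, and 10 µM TAK-242, a TLR4 inhibitor that should remove about three quarters of the signal. Score the percentage of live green cells that are also red. Verify shared cytoplasm and multiple intact nuclei to exclude engulfment, and test hits on starved monocultures for toxicity.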